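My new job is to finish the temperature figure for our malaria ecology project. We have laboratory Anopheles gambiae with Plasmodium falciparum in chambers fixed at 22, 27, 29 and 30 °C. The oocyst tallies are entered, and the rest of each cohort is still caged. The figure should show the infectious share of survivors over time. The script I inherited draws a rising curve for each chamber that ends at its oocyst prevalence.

I cannot trust those ceilings above 28 °C, where heat also ruins infections that have already formed oocysts. I expect nearly all carriers to turn gland-positive in my two cooler chambers, but only about a seventh at 30 °C. That fraction is tentative, so I will sample glands daily until each curve flattens.

Then I will fit p(t) = O × C × F(t), where O is oocyst prevalence, C is the chance that a carrier ever becomes gland-positive, and F(t) is the share of successful infections completed by day t. Each chamber gets its own C, because adjusting speed cannot lower a ceiling.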